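In immunoelectron microscopy, one naturally predicts which side of a membrane an antibody will label from the position of its immunogen. Monoclonal K57/1 was raised against residues 209–225 in the predicted extracellular S1–S2 loop of Kv4.2, yet it labels the cytoplasmic side in aldehyde-fixed intercalated neurons of rat and mouse amygdala.

In pre-embedding labeling of freeze-thawed sections fixed with 4% formaldehyde, 0.05% glutaraldehyde and 15% of a saturated picric acid solution, its peroxidase product lies inside the cells. Silver-enhanced gold lines the inner side of extrasynaptic membranes of somata, dendrites and spines. In SDS-digested freeze-fracture replicas of tissue fixed with 1% formaldehyde and the same amount of picric acid, K57/1 labels the protoplasmic face (P-face) rather than the expected exoplasmic face (E-face). This signal depends on Kv4.2: both faces are unlabeled in knockout tissue. An antibody against the intracellular C-terminus (residues 454–469) gives the same pattern as K57/1.

The cause is unknown. Processing might relocate the loop, or the predicted topology might be wrong, but neither is established, and the reagent could instead bind a cytoplasmic epitope on Kv4.2 or a partner protein. A knockout control does not identify the bound epitope, so don't infer a new topology from this labeling.

The usual prediction still holds for the C-terminal antibody. Whether the mismatch extends to other antibodies against extracellular epitopes, other brain regions, or live or unpermeabilized cells isn't established, so don't assume either side there.

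1. For K57/1 in comparable amygdala tissue, expect cytoplasmic or P-face labeling. K57/1 works at 2.5 μg/ml, with the C-terminal antibody at 1.6 μg/ml for comparison.
2. For a new antibody, lot or preparation, run a permeabilized immunogold pilot and score both sides of the membrane, or inspect both replica faces.
3. Confirm an unexpected side with a method that has different weaknesses. Pairing pre-embedding gold with replicas works.
4. Plan double labeling around the observed face. Matched complementary replicas work when two antibodies label opposite faces.

When labeling on the unexpected side disappears in knockout tissue and matches the pattern of an antibody against a different region of the same protein, don't discard it as background. Accept it as specific and base your counting rules on the side you observe.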